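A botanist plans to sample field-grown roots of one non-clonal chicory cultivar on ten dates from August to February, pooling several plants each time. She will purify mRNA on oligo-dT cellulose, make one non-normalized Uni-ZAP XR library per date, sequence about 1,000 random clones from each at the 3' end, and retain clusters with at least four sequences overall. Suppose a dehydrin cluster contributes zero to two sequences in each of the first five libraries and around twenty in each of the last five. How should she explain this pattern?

I first wonder whether 1,000 clones can resolve this change. Twenty sequences represent about 2% of a library, with sampling noise of roughly four or five counts. That would blur modest differences between dates, but I am comparing about a hundred late sequences with at most ten early ones. Chance cannot plausibly bridge that gap, and without normalization, clone frequency should broadly track transcript abundance.

Next I follow the material through preparation. Oligo-dT cellulose favours longer poly(A) tails, reverse transcription and size selection favour certain lengths, and phage growth favours certain inserts. These can distort comparisons between genes, but the same dehydrin meets the same steps each time. Its recovery would have to shift tenfold or more, in just the last five libraries, which is unlikely. Sequencing from the 3' end might merge close relatives or alleles, but they would still be dehydrins.

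Lifting and washing deserve a thought too, because living roots left to dry or chill can induce dehydrins. However, a bulky taproot loses water slowly, drying should be worst in August, and ordinary prompt freezing leaves little time for a transcript to reach 2%.

I would explain the pattern as a real seasonal increase in the dehydrin's share of root mRNA, roughly twentyfold, beginning around November if the dates are evenly spaced. It most likely reflects cold acclimation, since dehydrins help protect cells against freezing-induced dehydration. She should compare the transition with soil temperatures, recognising that day length, water status and root maturity also change in the field.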